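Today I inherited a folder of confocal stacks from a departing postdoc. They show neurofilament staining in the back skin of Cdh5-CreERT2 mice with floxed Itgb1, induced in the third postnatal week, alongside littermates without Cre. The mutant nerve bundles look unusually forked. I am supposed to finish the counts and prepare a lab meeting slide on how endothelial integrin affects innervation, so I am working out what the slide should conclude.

In mouse skin, Cdh5-CreERT2 recombines perineurial cells as well as endothelium, because both express VE-cadherin. Since a nerve's branching can shift when its sheath loses a receptor, these forks need not originate with vessels. Whether that applies to Itgb1 needs testing.

My slide will therefore conclude that Itgb1 is required in Cdh5-expressing cells, and show both candidates. To choose between them, I will suggest deleting it with Krt19-CreERT, which spares skin vessels, and counting forks only in the sparsely labeled nerves. Blaming endothelium would take a driver confirmed to miss perineurium.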